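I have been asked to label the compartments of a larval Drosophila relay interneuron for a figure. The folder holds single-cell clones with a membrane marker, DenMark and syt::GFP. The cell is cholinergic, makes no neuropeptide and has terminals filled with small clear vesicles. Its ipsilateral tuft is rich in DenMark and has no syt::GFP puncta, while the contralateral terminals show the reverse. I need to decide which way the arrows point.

Can I trust the dark tuft? I would hesitate in a peptidergic neuron, where syt::GFP can mainly follow dense-core vesicles and miss clear-vesicle synapses on other branches. That would call for nsyb::GFP, peptide staining and electron microscopy. But this cell makes no peptide, and its bright terminals hold clear vesicles, so the reporter is already showing the pool I care about. The usual reading applies. I will label the tuft as putative input and the contralateral terminals as output, and draw the arrows running from the tuft across the midline.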